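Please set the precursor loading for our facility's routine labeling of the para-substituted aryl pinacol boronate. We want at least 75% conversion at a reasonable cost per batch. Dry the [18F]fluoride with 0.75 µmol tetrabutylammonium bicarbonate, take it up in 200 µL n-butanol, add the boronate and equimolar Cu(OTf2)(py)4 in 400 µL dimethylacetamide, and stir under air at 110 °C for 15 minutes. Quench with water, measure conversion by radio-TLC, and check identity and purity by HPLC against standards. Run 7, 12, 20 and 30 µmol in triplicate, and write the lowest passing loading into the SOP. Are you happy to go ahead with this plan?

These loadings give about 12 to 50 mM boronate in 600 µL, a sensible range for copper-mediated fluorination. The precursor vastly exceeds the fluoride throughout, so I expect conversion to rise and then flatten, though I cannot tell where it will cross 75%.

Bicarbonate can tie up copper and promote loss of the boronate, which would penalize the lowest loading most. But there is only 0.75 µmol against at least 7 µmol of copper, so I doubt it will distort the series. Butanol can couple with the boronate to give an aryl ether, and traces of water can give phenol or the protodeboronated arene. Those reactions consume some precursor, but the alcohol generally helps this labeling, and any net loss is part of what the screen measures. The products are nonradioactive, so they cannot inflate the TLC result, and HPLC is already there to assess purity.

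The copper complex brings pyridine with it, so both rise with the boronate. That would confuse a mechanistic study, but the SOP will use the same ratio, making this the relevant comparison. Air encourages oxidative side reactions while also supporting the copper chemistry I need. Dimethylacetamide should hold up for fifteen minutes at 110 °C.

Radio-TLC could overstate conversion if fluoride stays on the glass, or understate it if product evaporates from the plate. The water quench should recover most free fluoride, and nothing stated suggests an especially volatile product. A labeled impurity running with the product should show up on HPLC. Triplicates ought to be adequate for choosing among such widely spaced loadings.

One choice remains untested by any of those replicates. When several reagents share a vial, does it matter which two meet first? Here the copper never has time with the fluoride before the boronate arrives. Nothing in the recipe predicts a cost, but experimental results suggest that a short stir of copper with fluoride can raise conversion substantially, up to about twofold when precursor is scarce. A copper–fluoride complex may be responsible, although that is unproven and there is little evidence on how general the gain is. Without that step, I could reject a loading that would have served us well.

I will first compare both orders in triplicate at 7 µmol. For the new order, the fluoride in butanol gets copper in 100 µL dimethylacetamide, five minutes of stirring at room temperature, and then boronate in 300 µL. I will complete the loading series using whichever order performs better, and write both that order and the lowest loading reaching 75% into the SOP.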